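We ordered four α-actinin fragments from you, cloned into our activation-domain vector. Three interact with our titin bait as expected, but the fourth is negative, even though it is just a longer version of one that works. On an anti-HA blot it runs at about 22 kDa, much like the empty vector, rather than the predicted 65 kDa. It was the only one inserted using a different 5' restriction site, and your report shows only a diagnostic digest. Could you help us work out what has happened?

The likeliest explanation is that the different 5' site put the insert out of frame. Translation would run through the activation domain and HA tag and stop soon afterwards, giving your 22 kDa band. A digest cannot confirm the frame, so I'm sorry our report left that unchecked. Please treat this fragment as untested.

Sequencing across the 5' junction with a forward primer in the activation domain should distinguish the possibilities:

- A frameshift or stop codon at the junction needs the junction corrected. Translate continuously from the tag, because the insert can look perfect on its own.
- An early mutation or reversed insert needs recloning.
- A missing insert suggests empty vector in the tube or the yeast, so retransform from a verified clone.

Please send us the order number, the blot and the construct name so that we can check the design and sequence the plasmid. If the construct is wrong, the fix is a rebuild using the same junction as the working fragments, verified by full sequencing. Whole-plasmid sequencing of your own aliquot usually takes a day or two and would also reveal a mix-up.

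If the sequence is correct, blot three fresh transformants, lysed rapidly in TCA to limit degradation. Once you see the 65 kDa band, repeat the titin test beside the shorter fragment.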